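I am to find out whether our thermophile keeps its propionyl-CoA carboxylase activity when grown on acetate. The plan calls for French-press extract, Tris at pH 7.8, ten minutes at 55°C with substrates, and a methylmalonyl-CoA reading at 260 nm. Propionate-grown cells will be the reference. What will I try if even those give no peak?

I would be watching one chemical form in a mixture that is still reacting. Early forms give way to later ones, and a detector may see only one of them. I remember that a cysteine adduct in plasma keeps taking up label for hours after acidification, probably as its ring opens, so analysts measure the stable end product.

My chemistry would run away from the visible form, since the detector sees the product only while CoA is attached. Both cultures could look inactive when neither is. Still, I can borrow the idea of measuring where the material ends up.

Hot crude extract can hydrolyze methylmalonyl-CoA faster than it collects, with no onward metabolism, so my first target will be its free acid. I'll supply 40 mM [¹³C]bicarbonate, sample at 0, 5 and 10 minutes, and dry and silylate for GC-MS. Standards will distinguish methylmalonate from its isomer succinate. I'll score a culture positive if [¹³C]methylmalonate, corrected for natural abundance, climbs only when ATP and propionyl-CoA are both present.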